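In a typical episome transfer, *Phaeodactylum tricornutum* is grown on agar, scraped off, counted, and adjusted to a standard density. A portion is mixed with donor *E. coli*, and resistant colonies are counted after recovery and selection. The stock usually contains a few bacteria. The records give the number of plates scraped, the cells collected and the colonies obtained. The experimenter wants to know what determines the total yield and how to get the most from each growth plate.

Judging yield only by colonies per mating overlooks how many matings a plate can supply, while judging it only by harvest assumes that all recipients perform equally. The growth medium affects both quantities.

1. Let H be the diatoms harvested per growth plate. A mating uses 200 µL at 5 × 10⁸ cells/mL, so it consumes N = 10⁸ cells. One plate supplies H/N matings.

2. Let E be the colonies obtained per input diatom. If a fraction f of the recovered mixture is plated for selection, the expected count is C = fNE. Hence E = C/(fN).

3. Multiply the matings per plate by the colonies per whole mating. The potential yield per growth plate is Y = (H/N) × NE = HE.

4. Consider the medium. Plain ½×L1 is the obvious choice for a photosynthetic cell, but four days at 18°C under lights on agar containing 5% LB, or 50 mL per litre, roughly doubles H.

5. Adjusting the density removes that difference in cell number, yet LB-grown recipients still give about twice the colonies. Thus E also doubles. Altered physiology is a plausible but unproven reason.

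6. Substitute both changes to obtain (2H)(2E) = 4HE. A single mating improves about twofold. The fourfold gain requires using the entire harvest, with donor for each additional mating.

7. Account for bacteria. These gains occur with a small resident population already present, so its presence alone gives no reason to withhold LB. Check microscopically for overgrowth. A heavily contaminated stock needs its bacteria reduced before the media are compared.

8. Verify the two factors locally, since they rest on sparse evidence from one strain. Split a culture between the media and measure H and E, holding N, donor, mating agar and selection constant. Fix the recovery time too, because longer recovery raises C and may add siblings.

For a stock with few bacteria, the working choice is therefore 5% LB in both growth and mating plates.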